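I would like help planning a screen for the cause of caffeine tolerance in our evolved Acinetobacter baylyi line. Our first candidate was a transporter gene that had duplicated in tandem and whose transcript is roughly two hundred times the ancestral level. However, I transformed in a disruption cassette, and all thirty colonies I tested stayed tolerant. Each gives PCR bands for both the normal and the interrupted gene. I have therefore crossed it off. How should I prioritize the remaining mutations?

Put the transporter back at the top before you pay for a screen. Your thirty colonies could all have lost the same copy, since identical sequences need not yield knockouts equally often. If the other copy causes tolerance, you would be searching a list that excludes the answer.

Start with the assembly. Look at the new junction for a highly transcribed gene pointing into the second copy without an intervening terminator. Your expression result already hints at something like this, because doubling the gene explains only about twice the transcript.

The decisive job is to locate the cassette in every clone, which your present PCR cannot do. Use a reverse primer past the insertion site with a forward primer upstream of the duplication to examine the first copy. Substitute a forward primer spanning the junction to examine the second. Verify that both repeats are still present.

Next, tally about a dozen clones from separate transformations, as your colonies may be siblings. With no hits in a copy among n independent clones, its share q has a 95% upper limit of 1 − 0.05^(1/n), about 22% for twelve. Finding it with 95% probability requires ln(0.05)/ln(1 − q) clones, which is 59 if q is 5%. No amount of picking helps if q is zero.

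If both mutants turn up, compare their tolerance. If only one does, try anchoring one homology arm in DNA unique to the other position, and check by PCR, since success is uncertain. Meanwhile, compare a promoterless reporter with one driven by the native promoter and one carrying junction plus promoter, checking that they grow similarly.

A stronger junction signal would implicate the second copy, though showing that it is required takes a knockout. Let those results decide whether the other mutations deserve a screen.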